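Counting natural killer cells in a mixed culture is supposed to be a matter of excluding everything with the T cell protein CD3. I read that contact with activated T cells transfers CD3 onto the killers, so the marker announces a T cell where there is none.

PET tracking has a related trouble. Injected cells carry a radioactive metal, which keeps circulating after they die, so they seem to persist in blood longer than they do. Either way, detecting the label doesn't establish that its original carrier is present.

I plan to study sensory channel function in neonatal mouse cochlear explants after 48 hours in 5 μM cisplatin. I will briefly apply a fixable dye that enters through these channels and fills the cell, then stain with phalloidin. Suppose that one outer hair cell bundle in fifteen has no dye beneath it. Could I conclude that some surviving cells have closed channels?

I would be trusting the bundle as others trust CD3 or the metal. Yet cisplatin can decapitate hair cells, and a bundle with no body has nothing to fill. The expected frequency is near enough to my supposed result that I could mistake missing cells for silent ones.

I need a body marker independent of dye uptake, so I will stain for myosin VIIa and inspect each confocal plane. Only bundles joined to bodies will count as intact survivors. I will then compare the dye-negative fraction of those cells between treated and control explants.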